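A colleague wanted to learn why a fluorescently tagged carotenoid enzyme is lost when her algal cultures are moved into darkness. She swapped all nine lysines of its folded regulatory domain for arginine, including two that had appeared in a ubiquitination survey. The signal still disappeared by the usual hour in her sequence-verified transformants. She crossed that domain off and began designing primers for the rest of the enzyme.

Most people would move to the next domain too, but that assumes eight extra substitutions cannot undo the benefit of one. They can, so a nine-site mutant may vanish punctually even when one of its changes would protect the enzyme alone. She should return to the wild-type gene and mutate the two surveyed lysines separately and together. She should also compare all the mutants with wild type while the lights are still on. Low starting fluorescence would further weaken her negative result, while normal fluorescence would still leave the domain open.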